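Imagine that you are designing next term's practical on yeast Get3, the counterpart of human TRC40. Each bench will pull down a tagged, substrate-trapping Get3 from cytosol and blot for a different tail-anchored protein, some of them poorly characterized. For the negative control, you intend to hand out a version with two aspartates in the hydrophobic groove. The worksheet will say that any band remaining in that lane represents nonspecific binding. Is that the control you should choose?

Keep that mutant, but don't let it define nonspecific binding. Think about what happens when the human protein is overexpressed in cultured cells. Aspartates in the groove reduce binding of most clients, but golgin-84 holds on, and CASP and giantin actually bind more. Put lysines at the same positions and golgin-84 drops substantially, while CASP stays. Your worksheet would have dismissed a partner that plainly responds to the groove's residues.

Yeast Get3 won't necessarily do the same, but you don't want the students' answers to depend on that. Give each bench four samples: empty vector, the parent trap, the aspartate version and the matching lysine version. Have them work without detergent or crosslinker, blot all four together and normalize to bait. Add Sed5, the yeast counterpart of Stx5, to check that the aspartates weaken ordinary client binding.

Whatever the prey's sequence, a drop with either mutant means groove sensitivity. Staying above background with both makes another site worth investigating. So hand out both mutants, and rewrite the worksheet to define background by the empty-vector lane.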